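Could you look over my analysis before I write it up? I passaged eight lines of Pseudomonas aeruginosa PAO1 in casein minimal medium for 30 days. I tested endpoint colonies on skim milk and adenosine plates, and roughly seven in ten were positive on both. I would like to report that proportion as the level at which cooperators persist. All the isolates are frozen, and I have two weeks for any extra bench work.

Treat that proportion as an upper bound. Both plates pass rpoS mutants, which exploit the secreted aminopeptidase needed for casein growth and can approach a quarter of a population. Here is how I would spend the time.

1. Rescreen every isolate on ammonium-free M9 agar supplemented with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate (NAG), the sole nitrogen source. Compare with wild-type, lasR and rpoS controls after 24 hours at 37°C.

2. Move double positives with absent or marginal NAG growth into the cheater column, and recalculate each line.

3. Challenge some remaining cooperators, plus anything doubtful, in liquid NAG for 18 hours from OD600 0.05. Expect wild type above 1 and nulls below 0.1. This can expose partial mutants that plates miss.

4. Sequence rpoS, lasR and psdR in a sample from each class. NAG is an indirect marker supported by one laboratory's work, so confirmation matters.

5. Grow those representatives on casein for 24 hours, both alone and as marked 1:99 minorities with a psdR-matched cooperator. Confirm cheating only where poor solo growth accompanies a rise in frequency.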